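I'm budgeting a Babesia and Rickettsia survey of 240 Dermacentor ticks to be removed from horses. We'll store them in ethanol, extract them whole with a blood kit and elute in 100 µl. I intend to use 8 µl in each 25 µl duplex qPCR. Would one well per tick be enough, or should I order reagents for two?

That depends on what else enters the well in those 8 µl. Substances carried through extraction can disable the next step, and repeating the reaction repeats the exposure. Nanopore users meet this when impure blood culture extracts rapidly knock out the pores, probably through carried-over contaminants.

Your vulnerable step is amplification. If it is blocked, two wells could agree on a false negative, and you would report too few infections with extra confidence. Blood-kit extracts of Ixodes taken from animals can behave this way, even from flat ticks. The sign is total failure of a target in certain extracts, with little Cq shift in the rest. Findings vary between laboratories, and for Dermacentor this is only a suspicion.

Budget for two wells at 2 µl each. With 100 copies in the eluate, that detects at best 98% of infections, against 86% for one well. Also allow for a pilot on 40–50 test-negative extracts from your horse ticks, spanning all feeding stages. Spike both targets, compare 2, 5 and 10 µl with a spike-only control, and count dropouts per target. Commit to a volume only if it has none.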